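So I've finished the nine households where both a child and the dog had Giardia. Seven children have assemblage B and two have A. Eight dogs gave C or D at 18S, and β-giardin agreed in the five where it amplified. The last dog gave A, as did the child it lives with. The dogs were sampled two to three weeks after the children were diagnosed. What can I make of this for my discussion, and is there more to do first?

You can't rule the dogs out yet. Both 18S and β-giardin can favour C or D and miss A or especially B, the children's commonest type, even when clean sequences agree.

First, run gdh and A- and B-specific PCRs on all the dogs. The bias may vary with primers, so check yours detect a little of the children's A or B DNA mixed into C/D extracts. Count reliable A or B at any locus. Until these assays work, the eight dogs' zoonotic status is undetermined.

Also subtype the A pair at β-giardin, gdh and tpi, because 18S can't resolve them. AII in the child and AI in the dog would point to separate infections. A match would fit transmission or a shared source, without showing direction.

In the discussion, give A/B carriage as a minimum, with the number undetermined. Note the small sample, the three C/D calls resting on 18S alone, and the delay, during which dogs could have cleared or acquired infections. If the pair won't subtype, report it as one possible shared infection.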